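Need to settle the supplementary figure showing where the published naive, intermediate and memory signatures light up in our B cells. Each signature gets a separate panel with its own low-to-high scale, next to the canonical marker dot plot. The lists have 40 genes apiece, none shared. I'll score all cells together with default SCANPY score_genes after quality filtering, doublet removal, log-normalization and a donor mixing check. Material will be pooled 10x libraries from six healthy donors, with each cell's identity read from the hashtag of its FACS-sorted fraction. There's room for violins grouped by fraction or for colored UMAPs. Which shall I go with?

The identities here come from the sort and the hashtags, so they are independent of the transcripts being scored. That gives me real groups to test the signatures against, provided nothing along the way manufactures a difference between them.

Staining and sorting can induce stress genes, and antibodies against surface immunoglobulin can trigger some receptor signaling. But all the fractions go through the sorter, and a shared handling response is unlikely to mimic three distinct 40-gene programs. The marker dot plot alongside will also show whether the fractions look as they should. Hashtag antibodies add little beyond their barcode. Pooling creates doublets, and a naive cell captured with a memory cell could pass for an intermediate one, but doublets are already being removed, and cross-fraction pairs are the kind hashtags expose best. Pooling also brings in donor differences, which the mixing check addresses.

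Then I think about what the computation adds. Log-normalization leaves some dependence on depth, which could matter if memory cells carry more RNA, though score_genes softens this by subtracting expression-matched control genes. That subtraction makes each score relative to its own background. It would cause trouble if fractions were scored separately, but all cells are scored together. It would also make it unsafe to call a naive score of 0.6 stronger than a memory score of 0.3, but separate panels with their own scales only ask where each signature is highest. With no shared genes, the panels cannot agree simply through overlapping lists.

That leaves what each display does to the result. A UMAP hides points beneath other points and makes the reader work out where each sorted fraction lies. Its layout also comes from the same expression data as the scores, so it leaves the independent labels unused. Violins put those labels on the axis and show the shifts and overlap directly, which matters most for an intermediate population that may never form its own island.

I would go with violins grouped by sorted fraction, one panel per signature, and run the analysis as planned.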